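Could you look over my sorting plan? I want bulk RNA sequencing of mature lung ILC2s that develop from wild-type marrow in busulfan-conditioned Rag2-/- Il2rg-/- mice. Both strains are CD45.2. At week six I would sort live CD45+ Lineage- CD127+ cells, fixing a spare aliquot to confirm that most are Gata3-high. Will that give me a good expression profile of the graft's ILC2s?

Find out what the host contributes before making libraries, because bulk sequencing blends everything in the tube. Some untransplanted Rag2-/- Il2rg-/- lungs contain a few Lineage- CD127+ Gata3-high cells without ST2 or CD25, so your aliquot cannot confirm origin. This varies from lab to lab.

Run a pilot on about three busulfan-only hosts and a wild-type mouse. Stain lungs for viability, CD45, Lineage, CD127, Gata3, RORγt, ST2 and CD25, using fluorescence-minus-one controls and recipient-sized acquisitions. If only the wild type has Gata3-high cells, that background is negligible.

If hosts have them and they lack both surface markers, sort ST2+ CD25+ cells within your gate, setting thresholds against those hosts. Use the fixed aliquot to confirm that this fraction is Gata3-high and RORγt-negative. It is a practical definition of mature ILC2s, though its purity is uncertain and it may leave donor cells behind. If host cells express the markers, or yields are close to background, genotype a sorted portion.

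Add ST2 and CD25 to the sort panel, and schedule the pilot ahead of sequencing.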